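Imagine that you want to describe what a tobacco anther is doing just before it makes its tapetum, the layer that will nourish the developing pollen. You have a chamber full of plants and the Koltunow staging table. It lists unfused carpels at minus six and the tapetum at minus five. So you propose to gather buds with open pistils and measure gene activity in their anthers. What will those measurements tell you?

A quick write-up could report genes as active before the tapetum exists when their transcripts actually came from tapetal cells. You looked at the pistil, remember, and your claim is about the anther.

Grow Xanthi at twenty-three degrees with nine-hour days, and cut a bud whose carpel tips are close but unfused. You will see distinct sporogenous cells and an inner tapetum, with no outer tapetum yet. That bud is minus six by one organ and minus five by the other. Slow carpel closure is probably the reason. I can't promise that another cultivar or chamber gives the same overlap, so you must look.

Take about ten buds from several plants, with pistils from roughly half a millimetre to one and a half, and make sure several are nearly closed. Section them and ask three separate questions. Are the carpels fused? Is there an inner tapetum? Is there an outer one?

If the tapetum only ever comes with fusion, keep your shortcut. If it turns up in a single unfused bud, stage your anthers from sections.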